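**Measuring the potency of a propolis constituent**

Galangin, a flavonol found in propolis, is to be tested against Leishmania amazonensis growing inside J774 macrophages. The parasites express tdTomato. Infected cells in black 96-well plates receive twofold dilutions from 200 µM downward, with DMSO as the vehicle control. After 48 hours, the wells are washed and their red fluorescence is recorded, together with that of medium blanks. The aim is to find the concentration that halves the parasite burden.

Take this IC50 from stained amastigote counts. Although flavonols fluoresce mainly green, their aglycones can add red background to macrophage cultures at tens of micromolar. Washing and blank subtraction may leave it behind, so it passes for living parasites and can hide inhibition entirely.

1. Infect and treat chamber slides alongside the plates.
2. Fix, stain with Giemsa, and count amastigotes in 200–500 macrophages per culture under oil immersion.
3. Multiply the percentage of macrophages infected by the mean amastigotes per infected macrophage to obtain the infection index.
4. Calculate inhibition as 100 × (1 − treated index/vehicle index), and fit the IC50 by nonlinear regression.

Evidence on where interference begins is limited, so read washed, uninfected macrophages treated at each dose. Reject fluorescence wherever their background exceeds vehicle variation or infected wells brighten with dose. The remaining doses support a fluorescence IC50 only if they bracket 50% inhibition.

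Finally, measure macrophage toxicity over the same 48 hours. A CC50/IC50 ratio near or below 1 means that host damage may explain the effect.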